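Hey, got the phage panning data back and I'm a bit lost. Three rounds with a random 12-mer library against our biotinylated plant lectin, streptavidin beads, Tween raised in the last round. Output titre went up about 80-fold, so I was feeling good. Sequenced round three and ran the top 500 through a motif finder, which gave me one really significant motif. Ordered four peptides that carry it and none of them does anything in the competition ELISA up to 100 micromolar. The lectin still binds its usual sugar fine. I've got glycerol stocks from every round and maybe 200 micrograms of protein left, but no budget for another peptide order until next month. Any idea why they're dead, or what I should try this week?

My best bet is that you selected streptavidin binders, which would explain both the rising titre and the dead peptides. Compare your motif with known streptavidin binders and run the top 500 through SAROTUP, which flags common panning artefacts.

This week, amplify a few motif clones and the round three pool for a phage ELISA. Test streptavidin alone, streptavidin plus lectin, lectin plus its sugar, and blocker alone, with an unrelated phage as control. At 100 to 200 ng of lectin per well, you'll use very little. The pattern separates the causes:

1. Binding without lectin means streptavidin or background binders. Repan from round one, preclearing on bare beads and blocking the loaded beads with about 0.1 mM biotin. Elute with the sugar to favour the site you want.
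2. Lectin binding that sugar doesn't block suggests another site, which your competition ELISA could miss. Sugar elution helps here too.
3. Binding that sugar blocks means real hits that probably need the phage's multivalency or linker. Next month, order them with the linker and an amidated C terminus, or as multimers.
4. No binding suggests fast-growing phage took over, so screen clones from round two.

If streptavidin binders persist, alternate with directly coated lectin. Also rerun the motif search without the dominant family, since real binders may be underneath, and order only peptides that pass as phage.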